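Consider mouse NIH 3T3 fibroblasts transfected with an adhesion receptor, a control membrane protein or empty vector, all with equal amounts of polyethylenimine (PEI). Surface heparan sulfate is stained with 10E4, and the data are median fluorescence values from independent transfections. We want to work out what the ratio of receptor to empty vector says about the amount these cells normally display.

A quick reading of that ratio could mistake a prevented loss for a gain. PEI binds heparan sulfate proteoglycans and promotes their internalization, so the denominator is already depleted.

Let B be the background-subtracted signal of untreated cells. Suppose the receptor multiplies resting levels by a. After PEI exposure, empty-vector cells retain a fraction f of their signal, and receptor cells retain a fraction g. Then:

R with PEI = (B × a × g) / (B × f) = a × g/f.

Equal doses do not make g equal f. A protective receptor gives R above 1 even when a = 1, and it also beats any control protein that offers no protection. With a lipid that causes no loss, both fractions are 1 and R = a. Hence:

D = log(R with PEI) − log(R with lipid) = log(g/f).

The procedure follows from these terms.

1. Deliver all three plasmids with Lipofectamine as the primary comparison, and with PEI in parallel. Include untreated cells.
2. Harvest everything together without trypsin, and stain with 10E4.
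3. Compare each empty vector with untreated cells first. This measures f at your dose and harvest time and tests the lipid, which can also engage proteoglycans. If the lipid changes staining, try electroporation or stable inducible expression.
4. Confirm similar surface receptor expression between reagents, using a probe that does not bind heparan sulfate. Otherwise, a may not cancel.
5. Calculate both ratios from background-subtracted medians, then estimate D with a confidence interval across independent transfections.

Increases with both reagents that also exceed B support higher resting levels. A rise toward B with PEI alone suggests protection and should be reported as PEI-dependent.

Evidence for protection is narrow and largely qualitative, so let these checks decide whether it occurs in fibroblasts. Measure internalization directly before invoking endocytosis, since shedding or epitope masking could also reduce staining.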